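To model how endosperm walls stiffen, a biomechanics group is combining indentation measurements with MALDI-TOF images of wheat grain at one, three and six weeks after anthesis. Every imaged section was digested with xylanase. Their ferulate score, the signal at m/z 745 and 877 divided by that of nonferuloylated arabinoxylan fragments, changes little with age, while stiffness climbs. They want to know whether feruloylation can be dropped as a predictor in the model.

**Does a flat score justify dropping the predictor?**

No, because the early scores may be inflated. Immature wheat arabinoxylan is densely acetylated, and a pentose plus an acetyl is two daltons lighter than a feruloyl group. Fragments at 743 and 875 consequently contribute M+2 isotopes that the TOF counts as 745 and 877. At around a tenth of the parent intensity, these can dwarf the true early signal and disguise an increase with age.

**How can the group obtain a usable predictor?**

They should image new sections from all three ages after a combined xylanase and acetylxylan esterase digestion. The esterase must leave a feruloylated standard unchanged, and its dose should be raised until the one-week tissue loses its 42 Da ladders. Alkali cannot substitute, since ferulate would come off too.

**What must they see before refitting?**

The peaks at 743 and 875 should be absent, with 745 and 877 still detectable. They can then recalculate the score, treat it as a relative measure, and test whether it tracks stiffness.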